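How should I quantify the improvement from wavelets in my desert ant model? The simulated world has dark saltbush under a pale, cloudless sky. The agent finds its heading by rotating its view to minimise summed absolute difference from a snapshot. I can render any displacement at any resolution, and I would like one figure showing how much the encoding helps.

The usual figure plots wavelets against raw greyscale, which overstates the benefit because wavelet details also erase the bright sky that hampers pixel matching. Use your renderer's mask to zero only the sky in snapshots and current views, confirm that bushes now contrast less with it, and plot that curve too. Only the margin above this curve belongs to wavelets. At 1°/px it may be negative, since masked pixels can rival edges and overtake wavelets. Look for gains at 0.5°/px, from sharp distant detail rather than smoothing. Few habitats have been checked, so render both resolutions.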